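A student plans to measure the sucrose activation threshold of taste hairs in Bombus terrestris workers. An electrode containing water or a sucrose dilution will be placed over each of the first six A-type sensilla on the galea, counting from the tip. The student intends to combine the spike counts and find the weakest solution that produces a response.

The sample includes sensilla 4–6, which respond more strongly to pure water than sensilla 1–3 do.

**Question 1. Why does that matter for a threshold?**

Sorting does not distinguish water spikes from those of the main sugar neuron. Left uncorrected, they resemble sugar detection and make the threshold look too low.

**Question 2. Would subtracting the blank or adding a position term solve this?**

Neither would, because both assume a constant background. Even nonstimulating sugars silence water firing above roughly 10 mM. If sucrose acts similarly, the sucrose count minus the blank equals sugar spikes gained minus water spikes lost. The shortfall can approach the whole water response and make the threshold look too high.

**Question 3. What should the student do?**

The student should record sensilla 1–3 in every bee, compare each dilution with water in a mixed model with hairs nested within bees, and report the lowest significant step after multiplicity correction alongside the preceding step. Since support for the positional pattern is limited, a water-only pilot on all six should come first.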